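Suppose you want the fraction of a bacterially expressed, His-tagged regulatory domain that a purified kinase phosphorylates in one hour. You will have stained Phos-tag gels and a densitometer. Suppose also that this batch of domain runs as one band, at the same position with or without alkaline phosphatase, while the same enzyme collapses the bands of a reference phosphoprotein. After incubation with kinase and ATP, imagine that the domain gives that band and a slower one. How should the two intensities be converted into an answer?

The calculation follows from where the molecules in each band come from. Phos-tag binds phosphate groups and slows the proteins carrying them. The gel does not record when the phosphate was attached.

First, let S be the slow signal and F the fast signal, each with local background subtracted. Provided that both forms stain equally and the signals lie within the linear range, the shifted fraction is f = S / (S + F). Taking this ratio within a lane cancels differences in loading.

Second, split that fraction by origin. If f₀ was shifted before the reaction, the net fraction shifted during it is f − f₀. Reporting f alone therefore overstates the reaction by f₀.

Third, establish f₀. It can be appreciable for a protein made in E. coli, including one without a kinase domain. The sign is a slow band in the purified material that gives way to the fast form after alkaline phosphatase. Such a batch is treated with the enzyme, separated from it, and measured again at time zero in case some phosphate remains.

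Here the purified domain gives a single band, and phosphatase does not move it. The reference protein shows that the enzyme was working. The lone band is thus the fast form, there is no starting shift, and f₀ is zero within the sensitivity of the gel.

Fourth, substitute that value. The net shifted fraction becomes (S / (S + F)) − 0, which is simply the usual band ratio. Multiply by 100 for a percentage, or by the amount of substrate in the reaction for the amount converted. This counts shifted molecules, which need not equal the number of phosphate groups added.

Finally, run the customary time-zero and no-kinase lanes beside replicate one-hour reactions, and average the replicate fractions. Treating and repurifying this batch would cost time and protein without improving the estimate. Use it as purified, and report S / (S + F).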